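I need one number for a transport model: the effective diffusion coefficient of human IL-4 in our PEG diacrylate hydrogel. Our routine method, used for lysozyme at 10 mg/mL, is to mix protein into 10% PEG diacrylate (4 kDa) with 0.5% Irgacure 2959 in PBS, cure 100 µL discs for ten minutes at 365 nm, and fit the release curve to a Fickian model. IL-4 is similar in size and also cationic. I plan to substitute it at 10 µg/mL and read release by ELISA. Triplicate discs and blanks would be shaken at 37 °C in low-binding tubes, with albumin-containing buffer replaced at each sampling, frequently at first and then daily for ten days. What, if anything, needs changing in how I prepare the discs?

Similar size and charge make lysozyme a reasonable guide to how IL-4 will move through the mesh, so the main difference is the thousandfold drop in loading. Each disc would hold 1 µg, and even 0.1% of that released into a millilitre gives 1 ng/mL, which is ample for ELISA. Albumin and low-binding tubes address losses after release, while shaking and buffer replacement should maintain the sink.

During curing, however, the protein falls a thousandfold while the chemistry around it stays the same. Your mixture contains about 22 mM initiator and 50 mM acrylate groups. Lysozyme at 10 mg/mL is about 0.7 mM, whereas IL-4 would be about 0.7 µM. I don't know your lamp intensity, but cleaving just a few percent of the initiator would generate around a millimolar of radicals over the cure. That is roughly one per lysozyme molecule, but a thousand or more per IL-4 molecule.

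Acrylate will take most of those radicals, although its protection fades as it is consumed and illumination continues. Side reactions affecting only 1 µM of protein would be invisible with lysozyme, yet would exceed your whole IL-4 load. Damage may partly scale down with concentration, but your lysozyme results cannot establish that, and albumin in the release buffer arrives too late to help.

The risk is therefore that IL-4 becomes oxidised or tethered to the network, with the ELISA seeing only what escapes and remains recognisable. Normalising to the final plateau would correct a simple loss, but not slow release of modified or aggregated protein, and the curve could still look Fickian. Adding carrier protein to the precursor might help, but could also alter the network you want to measure. Since you only need a diffusion coefficient, IL-4 need not go through the cure at all.

I would cure the discs without protein, wash and swell them, then load them by soaking in IL-4 in your albumin buffer. For a 2 mm disc and an assumed coefficient of 10⁻⁷ cm²/s, equilibration takes about two days, and a tighter mesh could take much longer. Because the fit assumes uniform loading, confirm that doubling the soak releases no more IL-4. Then run your release protocol as planned, using the swollen dimensions.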